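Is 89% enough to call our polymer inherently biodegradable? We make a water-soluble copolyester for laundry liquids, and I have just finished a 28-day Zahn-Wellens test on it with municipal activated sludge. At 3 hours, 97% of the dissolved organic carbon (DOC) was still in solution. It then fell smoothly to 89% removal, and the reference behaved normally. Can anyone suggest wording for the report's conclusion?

**Best answer:** Write "DOC removal was 89%; biodegradation was not distinguished from sorption and may be substantially lower." Your 3-hour sample cannot detect fragments that form later and stick to sludge or glass.

To claim more, measure oxygen uptake and DOC in the same sealed, CO₂-trapped bottles for 28 days, using 100–500 mg/L sludge solids at 2.5–4 mg per mg test carbon. Biodegradation (%) is 100 × (test uptake − blank uptake)/theoretical oxygen demand. Look for at least 60%. Evidence on how often DOC misleads is thin, so check your own polymer.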